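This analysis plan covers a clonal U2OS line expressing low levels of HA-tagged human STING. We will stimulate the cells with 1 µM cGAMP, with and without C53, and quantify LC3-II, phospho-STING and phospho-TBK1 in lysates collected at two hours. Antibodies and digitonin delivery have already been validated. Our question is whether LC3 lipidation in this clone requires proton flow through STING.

The primary comparison will be cGAMP alone against C53 added at peak Golgi localization, before LC3 puncta emerge. Pilot imaging will set this time, which we expect near 30 minutes. Co-addition will serve only as a control, because it can hold STING in pre-Golgi puncta that still activate TBK1, removing lipidation whether or not the channel matters. Findings elsewhere are mixed, so we will check this in our clone. Reduced LC3-II will count as support for channel dependence only if confocal imaging with Golgin97 shows STING entering and leaving the Golgi under delayed treatment.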